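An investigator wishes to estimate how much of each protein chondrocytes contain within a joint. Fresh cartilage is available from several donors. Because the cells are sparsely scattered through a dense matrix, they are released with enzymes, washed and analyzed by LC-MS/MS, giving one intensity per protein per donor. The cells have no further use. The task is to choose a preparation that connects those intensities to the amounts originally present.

Each intensity arises from a protein's starting amount, plus synthesis, minus degradation during isolation. With synthesis rate s and degradation constant k, the amount after time t is P(t) = P(0)exp(−kt) + (s/k)(1 − exp(−kt)).

We want P(0), but living cells alter their rates when isolated. Blocking translation leaves P(0)exp(−kt), which depletes short-lived proteins. Shortening digestion cannot bring t to zero. Both rates must therefore approach zero before digestion begins, which calls for fixation light enough to permit cell release and extraction.

Accordingly, treat fresh fragments with 0.1% paraformaldehyde for 2 hours at 4°C and wash in PBS. Then apply 0.1% pronase for 1 hour and 0.1% type I collagenase overnight at 37°C. The released cells, washed and processed by SDS lysis and S-Trap digestion, yield about 7,000 quantifiable proteins.

This argument ignores surface cleavage by the added enzymes, and direct confirmation against undigested proteomes or inhibitor-treated digests is lacking. It does make a checkable prediction: tissue fixed before digestion should show less HMOX1 and more BNIP3 than matched material fixed afterward.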